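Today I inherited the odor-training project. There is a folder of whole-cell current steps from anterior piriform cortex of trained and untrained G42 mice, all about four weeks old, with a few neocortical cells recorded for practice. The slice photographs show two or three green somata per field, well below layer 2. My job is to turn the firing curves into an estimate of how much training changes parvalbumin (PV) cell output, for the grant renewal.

I could simply average the curves by group, but those photographs bother me. PV cells should be more plentiful. A transgene that lights up so few neurons may have picked out another type altogether, and then my estimate would describe the wrong population.

Identity therefore comes first. Piriform G42 cells tend to sit near 450 MΩ, with millisecond spikes and a top rate around 70 Hz. Local PV-Cre cells are nearer 75 MΩ, 0.4 ms and 190 Hz. Those figures rest on little evidence, so I'll measure ours, starting with the untrained animals. I'll also divide the last interspike interval by the first. A ratio around four means strong adaptation, whereas fast-spiking cells stay close to one.

The practice cells will help. If they came from the same slices and fire fast, poor tissue is an unlikely explanation. Next I'll request piriform PV-Cre recordings, z-score the properties and run Ward clustering. If our cells separate, I'll report them as G42-labeled neurons, with PV staining pending. The renewal's question would then need trained PV-Cre mice.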